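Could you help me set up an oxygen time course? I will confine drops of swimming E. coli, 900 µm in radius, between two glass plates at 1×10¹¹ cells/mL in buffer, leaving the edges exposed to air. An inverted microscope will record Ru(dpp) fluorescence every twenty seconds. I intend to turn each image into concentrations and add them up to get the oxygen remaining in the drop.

Summing the entire drop will overestimate its oxygen. The centre will become an anoxic mass of immotile cells, where the signal dims and converts to oxygen that is absent.

You can anticipate this from the penetration length, √(D·c_sat/(k·n)), which combines oxygen diffusivity, saturation concentration, uptake per cell and cell density. Yours is about 270 µm, far short of the radius.

1. Pair every fluorescence exposure with a bright-field image.
2. Draw the core boundary afresh each time, since a core can persist, shrink or disappear.
3. Convert and sum only the motile ring, checking that oxygen approaches zero at its inner edge.
4. Before using any core value, image sealed, oxygen-free dye in your chamber, both alone and with settled cells at the core's density. Both must convert to zero. If the dimming comes from light scattered by cells on the floor, a correction based on stirred standards could miss it, so put that through the same test.

Build your time course from the ring totals, with the core entered as inferred anoxic.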